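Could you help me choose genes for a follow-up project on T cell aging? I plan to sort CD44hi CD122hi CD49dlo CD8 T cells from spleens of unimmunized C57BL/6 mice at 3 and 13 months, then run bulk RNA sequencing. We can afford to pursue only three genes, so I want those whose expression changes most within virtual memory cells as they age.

Your sort would include Helios-enriched Ly49+ cells, whose abundance follows a different course with age. A top hit could therefore reflect a changing mixture of cells. Labs disagree in their results here, so first stain a few spleens per age with anti-Ly49 clone 14B11 and compare the age effect with those cells included and excluded. If they are scarce and change little, keep your sort. If they are sizable or materially alter the comparison, report counts for both fractions and the total, sequence the fractions separately, and choose genes from age comparisons within each.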